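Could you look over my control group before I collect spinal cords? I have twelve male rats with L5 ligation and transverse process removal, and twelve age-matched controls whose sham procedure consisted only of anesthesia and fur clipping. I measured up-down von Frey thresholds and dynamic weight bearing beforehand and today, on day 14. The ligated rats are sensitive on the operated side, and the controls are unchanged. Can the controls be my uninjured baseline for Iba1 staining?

A withdrawal threshold shows where responding begins, but not how intensely a rat reacts to stronger forces. That matters when shams undergo nerve exposure and bone removal, because they may remain hyperalgesic at two weeks despite normal thresholds and weight bearing. Your controls had only anesthesia and clipping. They have no surgical injury to recover from, so you can use them as your uninjured baseline and proceed as usual.

1. Confirm from your records that both groups had the same housing, handling and testing schedule.
2. Calculate each paw's change in log threshold from baseline to day 14. Compare the ligated side with the matching side in controls, treating the rat as the unit of analysis, and give the difference with its confidence interval.
3. Report the opposite paws and dynamic weight bearing separately.
4. Collect the same lumbar segments from both groups on schedule, marking the side and keeping fixation identical.
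5. Stain both groups together, use the same imaging settings, and have someone quantify Iba1 on coded slides. Average the sections within each rat before comparing groups.
6. Describe the controls as anesthesia-only animals. Your comparison measures the effect of the whole operation, including exposure and bone removal, so it cannot isolate the ligature's contribution.

You do not need extra testing with strong filaments or a later endpoint for these controls.

If you later add surgically exposed shams and want to call them recovered, the question changes. Evidence for lingering hyperalgesia in such animals is limited and differs between labs, so check it in that cohort. You would grade response intensity well above threshold, before surgery and at the endpoint, and compare the change in area under that curve with the change in unoperated rats. For the present cohort, go ahead with tissue collection.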